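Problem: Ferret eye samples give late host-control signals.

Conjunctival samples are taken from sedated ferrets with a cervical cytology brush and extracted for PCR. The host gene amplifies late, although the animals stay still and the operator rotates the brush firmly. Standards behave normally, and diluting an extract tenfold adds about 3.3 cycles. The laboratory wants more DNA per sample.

DNA reaches the reaction only from cells that were touched, detached, retained and then released. Harder scraping mainly improves detachment, so try a small, soft flocked swab. Expect severalfold more DNA in healthy cats, but verify the gain in ferrets. Sample healthy, uninfected animals with both devices, randomising eyes, and extract identically. Subtract swab Ct from brush Ct for each animal, and use a paired t-test if the differences look normal. With perfect doubling, the yield ratio is 2 raised to the mean difference. Switch if it clearly favours the swab.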